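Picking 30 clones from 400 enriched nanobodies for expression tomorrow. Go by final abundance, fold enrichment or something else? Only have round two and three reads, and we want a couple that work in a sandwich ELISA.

Group them into families first, then use enrichment and abundance to choose a representative of each. A sandwich needs two non-overlapping epitopes, and the top 30 by either measure could be mostly relatives binding the same spot.

Cluster by CDR3, using the same length and roughly 80% identity. Calculate enrichment as round three frequency divided by round two frequency, adding one read to each count and requiring about 30 to 50 reads in round three, so that tiny counts cannot win by chance.

I would take about 18 from the best-enriching families, eight from the most abundant remaining families even if they have plateaued, and four with distinctly different CDR3s that are still rising. Choose each family's most abundant member, which is least likely to be a sequencing error, and skip stops, frameshifts and apparently unpaired cysteines. If you have fewer than 30 families, add divergent second members from the best ones.

Confirm binding by ELISA against antigen and a blocked blank, then test the best eight to ten in all pairs, in both orientations, with no-antigen controls. Different CDR3s can still share an epitope, so this is the deciding test.

Plan the tags before tomorrow, because capture and detection need to be distinguishable. Nanobodies often lose activity on bare plastic, so biotinylated capture on streptavidin with FLAG-tagged detection is a good setup.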